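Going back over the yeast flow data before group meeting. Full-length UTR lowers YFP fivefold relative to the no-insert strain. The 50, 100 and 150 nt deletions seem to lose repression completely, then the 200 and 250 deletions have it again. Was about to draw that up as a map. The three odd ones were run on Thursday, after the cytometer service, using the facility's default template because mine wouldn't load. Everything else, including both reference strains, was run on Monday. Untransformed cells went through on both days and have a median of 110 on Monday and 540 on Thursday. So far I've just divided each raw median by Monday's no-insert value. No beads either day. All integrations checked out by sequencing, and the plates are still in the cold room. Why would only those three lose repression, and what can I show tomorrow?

Those three almost certainly look derepressed because Thursday's measurements are on a different scale. Untransformed cells read 4.9 times higher (540 versus 110) after the service and template change, and dividing by Monday's reference would make that cancel a fivefold repression almost exactly. All five deletions may well still repress.

For a provisional correction, I can divide Thursday's medians by 4.9, subtract the background of 110 from everything, and normalize to Monday's background-subtracted no-insert value. That assumes a simple gain change, and autofluorescence is a weak calibrator, so I should compare voltages, filters and area versus height in the FCS files, apply equivalent gates, and check that nothing is off scale.

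The real fix is one session with everything together. If I start cultures from the cold room plates today, I can dilute early tomorrow and run them in log phase four to five hours later. I need all five deletions, full-length, no-insert and untransformed, ideally three colonies each, with the voltage set to keep no-insert on scale. If time is tight, the three odd strains and three controls will settle it. Only if they still come out high is it worth testing independent transformants and considering a biological explanation.

Without a rerun, I'll show Monday's results as they stand: the full-length UTR represses fivefold, and the 200 and 250 deletions retain repression. Thursday's go in a separate panel, labeled as approximately rescaled and awaiting a repeat, beside the two untransformed histograms. If the deletions are nested, Monday's data already suggest that what remains in the 250 construct is sufficient for repression. The map can wait, and from now on both references and beads go in every run.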